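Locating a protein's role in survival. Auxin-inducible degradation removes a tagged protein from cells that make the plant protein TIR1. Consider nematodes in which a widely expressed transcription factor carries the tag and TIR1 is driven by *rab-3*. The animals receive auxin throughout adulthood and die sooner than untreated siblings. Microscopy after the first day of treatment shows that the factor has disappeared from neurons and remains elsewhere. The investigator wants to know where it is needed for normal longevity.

Degradation follows TIR1 wherever it is made during treatment. In *C. elegans*, *rab-3* transgenes may acquire intestinal expression from around adult day 5, and the related RNAi tool, *rab-3p::sid-1*, can permit intestinal silencing. Early microscopy therefore leaves three explanations open: a requirement in neurons, in intestine or in both. Animals lacking TIR1 control for auxin itself but cannot reveal misplaced TIR1.

The essential measurement is depletion in old animals. Quantify the fluorescently tagged factor in neurons, intestine, hypodermis and muscle on days 1, 5, 10 and beyond. Compare with age-matched animals lacking TIR1, and use untagged animals to assess autofluorescence. Image a promoter reporter as well, remembering that activity too faint to see may still deplete protein. Confirm that auxin leaves survival unchanged without TIR1.

Next, degrade the factor with an intestinal driver. Comparable shortening means that gut depletion could suffice, whereas normal survival despite confirmed depletion supports neurons.

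Late expression is documented for few constructs and may differ for TIR1. Assign a single tissue only after verifying lasting confinement or independently excluding the alternatives.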